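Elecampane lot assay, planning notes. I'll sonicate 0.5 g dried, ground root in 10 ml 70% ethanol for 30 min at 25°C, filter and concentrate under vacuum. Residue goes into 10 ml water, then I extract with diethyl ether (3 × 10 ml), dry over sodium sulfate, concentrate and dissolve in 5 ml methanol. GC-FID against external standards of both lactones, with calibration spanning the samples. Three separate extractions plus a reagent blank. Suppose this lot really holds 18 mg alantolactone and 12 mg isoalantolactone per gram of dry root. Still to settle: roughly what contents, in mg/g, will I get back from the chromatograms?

A 0.5 g portion of this root contains 9 mg of alantolactone and 6 mg of isoalantolactone. Complete recovery into 5 ml of methanol would give 1.8 and 1.2 mg/ml, and multiplying those concentrations by ten converts them to mg/g.

The first question is whether 10 ml of solvent is enough. It needs to hold only 1.5 mg/ml of total lactones, a modest load for these moderately lipophilic compounds in 70% ethanol, so saturation is unlikely. Thirty minutes of sonication should release most of the material from finely ground root. The more tangible volume effect is liquid retained in the filter cake. Roughly 1 ml left behind would cost about 10%, most of which a rinse would recover.

The transfer into water deserves a look because the lactones dissolve poorly there. They need not dissolve, however, since ether will take up suspended material as well, and three extractions should be nearly complete. A large loss would require leaving a sticky film in the evaporation flask, which is avoided by rinsing that flask with the ether portions.

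Evaporation could also remove some lactone, as both compounds occur in the steam-distilled oil. Their vapour pressures are nevertheless very low at ordinary rotary evaporation temperatures. With a bath at or below about 40°C and no prolonged pumping on the dry residue, the loss should be small.

The chromatograms should therefore return values close to, and somewhat below, the true 18 and 12 mg/g. At a rough recovery of 85 to 95%, that means about 15 to 17 mg/g alantolactone and 10 to 11.5 mg/g isoalantolactone. The similar isomers should keep their 3:2 ratio, and the blank should show neither peak. External standards do not correct for preparation losses, so a spiked portion and a second extraction of the spent root would measure the shortfall.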